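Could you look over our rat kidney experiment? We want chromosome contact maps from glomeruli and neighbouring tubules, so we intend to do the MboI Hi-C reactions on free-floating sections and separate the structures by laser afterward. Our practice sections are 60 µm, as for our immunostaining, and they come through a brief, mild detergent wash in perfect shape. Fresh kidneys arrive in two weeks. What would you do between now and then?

Bring your sections down to about 10 µm. At 60 µm they may look perfect while MboI leaves much of the chromatin uncut. That limit comes from mouse liver, so confirm it in kidney as follows.

Fix small spare pieces in 1% paraformaldehyde (4 h, 17°C), quench with glycine, and cut at 8, 10, 20 and 40 µm. This fixation lets even the thinnest liver sections withstand hot SDS, and you should check that your glomeruli also stay in place.

Take every thickness through lysis with 0.2% Tween-20 (20 min, on ice), 1.2% SDS (1 h, 65°C) and 1% Triton X-100 (15 min, 37°C). Continue with MboI (overnight, 37°C), biotin fill-in (2 h, 37°C) and ligation (8 h, 25°C).

Accept a thickness only if its DNA shifts down the gel after digestion and regains a crisp upper band after ligation. Don't substitute micrococcal nuclease, which can succeed where MboI fails.

For the real samples, pool at least 600 or so nuclear profiles per structure, which should support roughly 200 kb resolution.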